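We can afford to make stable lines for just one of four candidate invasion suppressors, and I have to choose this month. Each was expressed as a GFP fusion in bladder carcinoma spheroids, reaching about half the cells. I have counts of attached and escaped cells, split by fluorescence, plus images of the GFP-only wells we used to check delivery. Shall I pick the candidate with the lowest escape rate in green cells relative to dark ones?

Choose by how much each candidate lowers total escape compared with separate GFP-only spheroids. Your ratio could select an invasion promoter, because a protein that drives out neighboring dark cells enlarges the denominator and earns an excellent score.

Count your delivery wells if they match the candidates in transfection batch, efficiency, spheroid size and culture conditions. Otherwise, rerun the panel with matched controls. Within each independent transfection, divide escaped cells by all cells counted and subtract the GFP-only value. A suppressor should give a reproducibly negative difference.

Next, subtract control green from candidate green, and control dark from candidate dark, again using escape fractions. Since your stable line will consist of expressing cells, favor a candidate whose overall reduction also appears in the green comparison. Dividing your original ratio by the GFP-only ratio would still conceal which group changed.

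If a candidate raises escape among dark cells, hold it back. Those cells might be responding to neighbors or might have lost the construct. Scoring labeled, never-transfected cells mixed with candidate or control transfectants will test the first explanation.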